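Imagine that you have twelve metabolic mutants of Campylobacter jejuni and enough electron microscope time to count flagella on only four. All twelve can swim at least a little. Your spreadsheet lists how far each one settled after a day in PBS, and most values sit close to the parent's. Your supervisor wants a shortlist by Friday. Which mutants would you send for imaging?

That spreadsheet could make you discard the interesting ones, because partly impaired mutants can settle normally in PBS, and even in plain broth. Before choosing, repeat the comparison in Mueller-Hinton broth with 0.002% Tween-20. Start at an OD600 of 1.0, leave the tubes still at room temperature, and measure the percentage drop in the top layer's OD at 24 hours. Waiting longer can erase the gap. Favor mutants that clear less than the parent. This recipe has limited support, so compare it with your PBS values and regard the remaining mutants as unresolved.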